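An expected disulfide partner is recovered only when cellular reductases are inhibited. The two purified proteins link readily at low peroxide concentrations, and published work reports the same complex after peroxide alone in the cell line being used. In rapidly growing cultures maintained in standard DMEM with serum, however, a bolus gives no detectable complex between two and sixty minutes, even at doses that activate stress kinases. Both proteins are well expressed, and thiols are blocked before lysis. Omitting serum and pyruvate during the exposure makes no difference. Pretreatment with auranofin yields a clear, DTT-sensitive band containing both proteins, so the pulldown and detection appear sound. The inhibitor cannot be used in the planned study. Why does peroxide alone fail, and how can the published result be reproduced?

Most likely the complex forms but is reduced too quickly to accumulate, and my first suspect is growth in high glucose. The auranofin result points to the thioredoxin system, which could either break the disulfide or, through peroxiredoxins, intercept the peroxide. Standard DMEM usually contains 25 mM glucose, which fuels thioredoxin reductase with NADPH through the pentose phosphate pathway. Omitting serum and pyruvate during exposure would not change that.

I would try the following, in order:

1. Grow the cells in low-glucose DMEM (1 g/L, 5.6 mM) and add peroxide in low glucose too. Removing glucose only for the exposure may not be enough. The adaptation time is uncertain, so compare overnight with several days. Not every complex responds and the NADPH explanation is unproven, so run high-glucose cultures alongside. Include no-peroxide controls in both, since glucose limitation itself can cause oxidation.

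2. Match the published growth conditions. Ask the authors about medium, especially its glucose concentration, and about serum, confluence and time since feeding. Serum lots differ in selenium, which thioredoxin reductase requires, so compare lots over a week or more and avoid added selenite. Also try confluent or overnight serum-starved cultures. A thioredoxin reductase activity assay will help identify a useful condition.

3. Look earlier and at lower doses. Disulfide intermediates can peak within a minute, and doses that activate stress kinases can hyperoxidize the reactive cysteine, particularly if one partner is a peroxiredoxin. Try 10 to 200 µM for 15, 30 and 60 seconds. Stop with cold 10% TCA and redissolve in SDS with NEM, diluting before the pulldown.

4. Sustain the exposure. Cells can clear a bolus within minutes, so try glucose oxidase at about 1 to 10 mU/mL in glucose-containing, pyruvate-free medium, and measure the resulting peroxide.

The best first experiment is cells grown and treated in low versus high glucose, sampled at 30 seconds, 2 minutes and 10 minutes, with auranofin controls both with and without peroxide. If nothing works, obtain the authors' cells and serum. Partial TXNRD1 knockdown is a fallback if your study permits it, although it would not reproduce a peroxide-only response.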